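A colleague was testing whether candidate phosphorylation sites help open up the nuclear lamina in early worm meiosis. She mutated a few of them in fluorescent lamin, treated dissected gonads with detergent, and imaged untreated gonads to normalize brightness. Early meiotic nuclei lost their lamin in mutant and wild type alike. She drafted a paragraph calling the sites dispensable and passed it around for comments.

The conclusion is premature, and the untreated gonads can test it. Phosphorylation at the remaining sites may be enough for detergent to remove lamin, even when lamin no longer moves normally from the rim into the nucleus. She should make that movement a main readout.

She needs single equatorial confocal planes of untreated nuclei, with interior signal above background, since projections blend the two compartments. For each nucleus, she should use mean intensities to calculate Q = (rim − background)/(interior − background). Dividing the mean Q of crescent-shaped transition-zone nuclei by that of mitotic nuclei gives one value, D, per gonad. Wild type should fall below 1. She should compare D directly among identically tagged wild type, her mutant, and an extraction-resistant control, counting gonads as replicates.

If her mutant's D is shifted toward 1, the sites contribute despite normal extraction, probably with others. If D is also normal, she can write "no detectable effect" and try larger combinations. Evidence for the ratio's extra sensitivity is limited, so her own controls and pilot variance must guide interpretation and sample size.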